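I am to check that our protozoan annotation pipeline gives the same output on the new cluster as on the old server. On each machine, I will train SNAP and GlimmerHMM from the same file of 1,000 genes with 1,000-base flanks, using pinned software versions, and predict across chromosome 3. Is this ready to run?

Version drift would be the obvious concern, but the versions are pinned. I do notice two different programs sharing one inherited setting, which tends to depress the performance of whichever it suits less. Flank length can matter as much as gene count, and long flanks can take up to ten exon points from SNAP while leaving GlimmerHMM about level. To rank them, I would have to tune each separately.

But that handicap only misleads if I am judging accuracy, and I am comparing each program with itself. SNAP may well suffer, yet it gets the same file on both machines, so the flanks cannot explain a mismatch. I will run the plan as written, sort the predictions and compare their coordinates between machines.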